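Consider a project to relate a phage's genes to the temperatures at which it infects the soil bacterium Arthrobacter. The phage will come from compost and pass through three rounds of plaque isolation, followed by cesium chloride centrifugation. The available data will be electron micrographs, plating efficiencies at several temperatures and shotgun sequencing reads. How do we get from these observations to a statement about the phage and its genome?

Begin with what produces each observation. A plaque records local infection, a band collects particles of similar density, and a micrograph records shape. None reads the genomes. Two dissimilar genomes can in fact pass through all these steps together, even appearing in lysate from a single plaque. This is known from one cyanophage stock. Its cause and frequency are unknown, as is whether it extends to Arthrobacter, so the number of genomes must be measured here.

Plating efficiency reflects whatever is in the assayed stock. It follows that we must sequence that stock, since a chosen band represents only part of it. We want packaged DNA, so we purify the particles and treat them with nuclease before extraction.

Shotgun reads sample the DNA present, and dissimilar genomes assemble separately. Choosing the best contig would therefore yield one genome whatever the truth. The essential step is to assemble all clean reads de novo and inspect every viral contig. Since one genome may break into several contigs, we count complete genomes, each with its own terminase and structural genes.

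Assembly has two blind spots. A scarce member may supply too few reads to assemble, and close relatives may collapse together. We therefore map the reads back, examining unmapped reads for the former and consistently mixed bases for the latter.

If several genomes emerge, pooled reads cannot show whether they travel together. We design primers specific to each, with the large terminase gene as a workable target, and test lysates from individual plaques. We also test uninfected host, where a signal suggests a prophage or a contaminated culture. A plaque bearing one marker is worth regrowing and resequencing, although picking cannot be relied on to separate the members.

The reporting rule follows. Before sequencing, or while several genomes co-occur, the temperature response belongs to the stock. If one genome explains the viral reads without consistently mixed bases, we omit the PCR and assign the response to one phage, within the detection limit.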